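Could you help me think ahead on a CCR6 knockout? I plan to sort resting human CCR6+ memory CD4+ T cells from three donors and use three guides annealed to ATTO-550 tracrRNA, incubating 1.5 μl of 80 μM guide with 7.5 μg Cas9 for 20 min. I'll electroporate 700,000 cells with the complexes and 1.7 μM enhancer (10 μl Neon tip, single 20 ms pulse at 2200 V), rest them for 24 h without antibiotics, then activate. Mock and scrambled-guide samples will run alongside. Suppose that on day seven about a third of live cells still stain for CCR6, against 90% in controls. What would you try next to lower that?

Let's start with the numbers. Going from 90% to 33% means about 63% of the expected positive cells have lost CCR6. If both alleles must be disrupted and they behave independently, that is roughly 80% disruption per allele. So we're improving a protocol that already works.

Could pooling three guides be hurting uptake or survival? We have about 46 pmol of Cas9 to 120 pmol of guide, a sensible ratio, and the strong pulse suits small resting cells. Uptake depends mainly on the pulse and total cargo, rather than how many sequences it contains. Extra cuts could cost some cells, but to explain the whole remainder, edited cells would need a large survival disadvantage. That is unlikely with three cuts at one locus, while pooling improves our odds of disrupting each allele. We'll keep the pool unless recovery is clearly worse than with scrambled guide.

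Could we be seeing leftover protein or dye? After six days of activation and division, both should be substantially diluted, so neither is likely to account for a third of the cells. We can stain CCR6 in a channel away from ATTO-550 and recheck around day ten. Most remaining positives probably received too little complex or retain a working allele, including in-frame repairs.

Next, we'd check ATTO-550 at 24 hours and sequence the locus in sorted day-seven CCR6-positive cells. If there is a dim population and the residual alleles are mostly unedited, we'd sort the brightest cells before activation and try roughly 1.5 to 2 times as much complex, watching viability. If uptake is uniform but cutting is poor or repairs are in frame, we'd replace the weakest guides with ones targeting essential early coding sequence. If editing needn't happen at rest, electroporating about 48 hours after activation, with a gentler pulse, is also likely to help.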